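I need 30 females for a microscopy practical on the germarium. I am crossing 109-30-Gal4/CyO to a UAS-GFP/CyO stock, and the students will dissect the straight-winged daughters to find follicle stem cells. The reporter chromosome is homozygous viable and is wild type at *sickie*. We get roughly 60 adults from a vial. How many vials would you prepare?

Use the ordinary ratio. The 109-30-Gal4 driver is inserted in *sickie*, so the straight-winged class essentially vanishes when the other parent contributes the lethal allele sick^NP0608. Your reporter chromosome supplies a working copy of that gene, so the problem does not arise. After CyO homozygotes die, one third of the adults should have straight wings, and half of those will be female. That gives about ten usable females per vial. Three vials will meet your target on average, and I would prepare a fourth to cover normal variation.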